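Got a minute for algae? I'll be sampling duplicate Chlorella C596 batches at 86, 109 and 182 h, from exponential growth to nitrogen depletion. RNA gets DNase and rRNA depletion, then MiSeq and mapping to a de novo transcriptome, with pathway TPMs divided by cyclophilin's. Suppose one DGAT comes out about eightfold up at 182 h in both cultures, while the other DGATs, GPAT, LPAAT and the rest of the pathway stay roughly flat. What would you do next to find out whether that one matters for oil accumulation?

Before investing in that gene, I'd consider whether cyclophilin shifts during starvation. It may, but it divides every gene in a sample by the same number. An eightfold fall would lift the whole pathway unless all the other genes happened to fall in step. It cannot single out one DGAT, and a glance at the undivided TPMs will show whether it has altered the size of the rise.

A de novo assembly can also split or merge related transcripts, or mislabel another acyltransferase as a DGAT. Misassigned reads are unlikely to explain this rise when the other DGATs show no compensating fall, although you do need the correct full coding sequence for cloning. You have a good candidate, and flat upstream transcripts don't count against it, since existing enzymes may supply enough substrate.

I'd confirm the sequence and induction with isoform-specific RT-qPCR, and measure triacylglycerol per cell at the same time points by TLC and GC of the fatty acids. Then express the gene in the neutral-lipid-deficient yeast H1246, alongside empty vector and a known DGAT. Restored triacylglycerol would show that the enzyme works. Whether it matters in Chlorella takes a knockout or knockdown, ideally with rescue, followed by triacylglycerol measurements through nitrogen depletion. Slower or lower accumulation, restored by putting the gene back, would be the decisive result. If C596 proves hard to transform, test the orthologue in a tractable relative and treat that as supporting evidence.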